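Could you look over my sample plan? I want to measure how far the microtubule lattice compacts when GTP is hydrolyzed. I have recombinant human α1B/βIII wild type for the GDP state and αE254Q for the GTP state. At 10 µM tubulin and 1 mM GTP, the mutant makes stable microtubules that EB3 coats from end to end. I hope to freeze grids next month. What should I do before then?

Purify αE254N too, and start from 2 µM Q plus 8 µM N. Despite its even EB3 coat, pure Q assembles too fast, curves and would probably halve your compaction estimate. Mixing seems to interrupt a perturbation that otherwise repeats throughout the lattice.

Titrate 5–30% Q, fit plus-end speed with a saturating exponential, and take the fraction giving straight, evenly coated microtubules at wild-type speed. Confirm that nucleation, stiffness and protofilament number also resemble wild type. Then freeze that mixture without EB3, and report its geometry as a mimic's.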